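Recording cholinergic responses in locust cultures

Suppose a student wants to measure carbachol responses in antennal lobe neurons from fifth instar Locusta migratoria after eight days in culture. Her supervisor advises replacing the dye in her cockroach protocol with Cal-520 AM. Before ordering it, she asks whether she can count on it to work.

Yes. In this preparation, neurons loaded with Cal-520 AM respond clearly to cholinergic agonists. Several other widely used AM dyes give hardly any useful cytosolic signal in cultured migratory locust neurons, making active cells look silent.

She should wash the cultures for 10 minutes in L15 containing 10 mM HEPES (pH 7.3), then incubate them in that medium with 8 µM Cal-520 AM at 30 °C for 90 minutes. To establish that the indicator reports calcium in each dish, she should finish with 5 µM calcimycin in calcium-containing medium and interpret only traces that show a clear rise.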